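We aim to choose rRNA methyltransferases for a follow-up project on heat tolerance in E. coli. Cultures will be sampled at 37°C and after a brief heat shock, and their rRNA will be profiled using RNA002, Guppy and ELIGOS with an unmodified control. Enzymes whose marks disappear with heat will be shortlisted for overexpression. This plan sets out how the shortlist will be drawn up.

The natural first pass is to compare heated samples with the catalogue of known modifications and shortlist the enzyme behind every gap. That could commit us to RlmF for no reason. In at least one wild-type strain, A2030 is called and methylated A1618 is missed both at 37°C and after brief heating. The three m5C sites and m4Cm1402 also escape ELIGOS in that strain. Laboratories have not obtained uniform results, so our own unheated cultures will define what is testable.

For every position, we will reduce each 37°C replicate to the heated sample's read count, requiring 20 or more, and analyse it alone against the unmodified control. A position qualifies if all replicates give a call and inspection of 10 nucleotides on each side reveals no neighbouring source. Gaps elsewhere will be recorded as undetermined.

Qualifying positions that vanish after heating will be retested independently, using SELECT qPCR on both conditions for m6A. Persistent calls will not be taken to exclude partial loss. An enzyme will join the shortlist only when the second assay confirms loss of its mark.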